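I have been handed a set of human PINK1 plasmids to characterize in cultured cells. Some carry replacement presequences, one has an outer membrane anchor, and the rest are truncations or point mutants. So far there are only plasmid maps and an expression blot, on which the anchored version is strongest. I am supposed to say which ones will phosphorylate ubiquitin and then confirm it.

I should rank these by targeting route and construct boundaries. Ranking by band strength would put the anchored version first, yet anchored PINK1 can accumulate without detectable ubiquitin or Parkin phosphorylation, even after depolarization. It probably misses an activating encounter with the TOM import complex.

My expected positives after depolarization are wild type and HSP60, OTC or F1-ATPase beta presequences joined to residues 111–581. I will mark down presequence mutations that weaken TOM binding. Import is no guarantee, since PINK1's own residues 1–34 deliver that fragment without activating it.

Next I will check each map for everything from Ile111 onward. Residues 111–135 form a predicted helix that packs against the C-terminal extension, so slightly shorter fusions should fail, and C125G or Q126P should be impaired.

At the bench, I need controlled expression in knockout cells, alongside wild type and kinase-inactive D384A. An HSP60 fusion of the same fragment will separate targeting from truncation. I will compare vehicle with 10 µM CCCP, starting at three hours. OPA1 cleavage will confirm depolarization, and basal PINK1 cleavage will indicate import.

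Then I will blot separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, normalizing each to a mitochondrial loading control and then to depolarized wild type.

If the controls behave, plentiful uncleaved protein without phospho-ubiquitin fits the anchor. Normal accumulation and phospho-Ser228 without phospho-ubiquitin point to substrate recognition. Low accumulation with neither phosphorylation signal suggests a catalytic or helix interface defect. Blue native PAGE helps there, because interface mutants lose the roughly 700 kDa PINK1–TOM complex more severely than D384A does.

I must still test my anchor, because the evidence covers one anchor in one cell background and other labs' results are mixed. Reported Parkin recruitment might reflect high expression or feedback amplifying weak activity. If mine gives a signal, I will titrate expression and compare recruitment with phosphorylation.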